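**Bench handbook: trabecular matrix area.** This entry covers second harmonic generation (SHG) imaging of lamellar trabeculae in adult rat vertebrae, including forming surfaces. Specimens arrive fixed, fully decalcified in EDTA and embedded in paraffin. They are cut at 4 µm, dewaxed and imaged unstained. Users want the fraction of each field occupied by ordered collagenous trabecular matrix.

In thin undecalcified sections, deep osteoid can be brighter than mature bone, possibly through attenuation by mineral, and separating them requires a mineral map of the same section. These specimens have been through EDTA. No mineral remains to dim the signal or to map, and the requested area includes ordered matrix of any age. Use ordinary thresholding.

1. Excite at 910 nm and collect at 450–460 nm, because the harmonic appears at half the excitation wavelength.
2. Use circular polarization to reduce dependence on collagen direction within the section plane.
3. Set the gain below saturation and hold all settings constant, so that fields are comparable.
4. Measure background in empty spaces and set one threshold above it, low enough to retain dim lamellae.
5. Compare the mask with a transmitted light image, because folds, tears and vessel collagen can distort the area.
6. Divide mask area by sampled tissue area, including marrow, and average within each rat, since the animal is the independent unit. Report this as ordered matrix area fraction.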